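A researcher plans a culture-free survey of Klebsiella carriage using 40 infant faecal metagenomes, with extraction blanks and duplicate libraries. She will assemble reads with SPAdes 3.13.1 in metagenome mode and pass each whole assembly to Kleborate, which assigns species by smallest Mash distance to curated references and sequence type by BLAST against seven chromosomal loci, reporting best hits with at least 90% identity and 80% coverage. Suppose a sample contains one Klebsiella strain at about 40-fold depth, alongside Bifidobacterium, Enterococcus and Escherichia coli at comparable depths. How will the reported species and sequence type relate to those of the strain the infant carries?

If you follow the Klebsiella DNA into the assembly, the first possible loss is where it resembles E. coli closely enough to tangle the graph. That will break contigs at ribosomal operons and shared mobile elements, but the housekeeping genes generally differ enough to assemble separately. With one strain at 40-fold depth, you should recover all seven intact.

At the BLAST step, some E. coli homologues may pass the 90% identity threshold. However, they compete with exact or nearly exact matches from Klebsiella, so they would win only if the true locus were missing, which is unlikely at this depth. Bifidobacterium and Enterococcus are too distant to compete.

The Mash step is different because nothing gets left behind: it sketches the whole assembly, and every foreign k-mer counts against the match. Roughly, you have 5.5 Mb of Klebsiella, 5 Mb of E. coli, 3 Mb of Enterococcus and 2.3 Mb of Bifidobacterium. Even a perfect Klebsiella reference shares only about 35% of that total, giving a distance near 0.03 with 21-base k-mers. An E. coli reference, which Kleborate's set also includes, would score about 0.035. Ordinary differences in genome size and closeness to the references can reverse that small gap, or push both beyond the limit for a species call.

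You should therefore expect the seven alleles and their sequence type to match the infant's strain, but the species call to be unreliable. It will be a weak Klebsiella match at best, and could readily be E. coli or unknown. In versions that make typing conditional on species, that can also suppress an otherwise correct sequence type. Blanks and duplicate libraries will not expose this. She should bin or taxonomically select the Klebsiella contigs and run Kleborate on those, which should recover both the correct species and sequence type.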